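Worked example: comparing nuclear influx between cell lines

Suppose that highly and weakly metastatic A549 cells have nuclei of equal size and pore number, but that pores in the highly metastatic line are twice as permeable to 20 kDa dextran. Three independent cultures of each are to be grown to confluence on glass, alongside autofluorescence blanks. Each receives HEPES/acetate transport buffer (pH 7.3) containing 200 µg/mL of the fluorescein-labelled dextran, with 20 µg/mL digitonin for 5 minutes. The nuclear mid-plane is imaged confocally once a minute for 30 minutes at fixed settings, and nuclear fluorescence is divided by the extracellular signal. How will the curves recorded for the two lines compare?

Let's imagine we got the wrong ranking despite clean blanks and consistent cultures. The step those controls cannot see is delivery: dextran must cross the digitonin-treated plasma membrane before it reaches a nuclear pore. Digitonin depends on cholesterol, so one line could open more slowly and appear to have tighter pores. To erase a twofold difference, however, that delay would have to rival the nuclear filling time. Five minutes at 20 µg/mL is an ordinary permeabilising treatment, a confluent monolayer still exposes its upper surface, and dextran diffuses across an opened cell in seconds. We might see staggered starts and a few unopened cells, recognisable by their dark cytoplasm, but nothing given suggests a large bias between lines.

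Could digitonin instead have breached the nuclear envelope, bypassing the pores? That would have to happen in many nuclei to hide the difference. The envelope is poor in cholesterol, and this brief, low dose normally spares it, so that is unlikely too.

We could also miss the difference if both nuclei filled before our first few frames. That would require half-times well under a minute. A 20 kDa dextran has a hydrodynamic radius of roughly 3 nm, large enough for pores to hinder it substantially, so we expect filling over minutes. Imaging each minute from the start of permeabilisation should resolve that.

With equal nuclear volumes and pore numbers, doubling permeability doubles the rate constant for equilibration. We should therefore record two rising, saturating curves, with the highly metastatic line showing about twice the initial slope and half the half-time. Both approach the same plateau, near the extracellular level or somewhat below it because nuclear contents exclude some dextran. The gap will be clearest in the early to middle part of filling and will narrow as the weakly metastatic line catches up.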